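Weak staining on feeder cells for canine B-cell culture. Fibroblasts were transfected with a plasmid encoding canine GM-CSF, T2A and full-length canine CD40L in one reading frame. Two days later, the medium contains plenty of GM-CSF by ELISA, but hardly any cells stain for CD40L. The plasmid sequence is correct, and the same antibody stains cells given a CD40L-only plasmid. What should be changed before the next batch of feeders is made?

**Likely cause.** Suspect the gene order first. CD40L is a type II membrane protein, with its N-terminus in the cytosol. Placing such a protein after a secreted protein and a 2A peptide can almost eliminate its surface display while secretion continues. The layout is attractive because it keeps the roughly twenty-residue 2A remnant off the receptor-binding C-terminus, but a native C-terminus is of little use if the ligand never reaches the surface.

**Remedy.** Move CD40L to the front.

1. Start full-length CD40L directly after the Kozak sequence. Retain its signal anchor, add no signal peptide, and delete its stop codon.
2. Add T2A in frame, accepting the remnant outside the cell.
3. Finish with GM-CSF, including its own signal peptide and a stop codon.
4. Transfect the new construct, the old construct and a mixture of the two single-gene plasmids in parallel, using equal total DNA mass.
5. At about 48 hours, stain intact cells for flow cytometry and assay the medium by ELISA. Permeabilizing the cells would let internal ligand count as a success. Reject any construct that loses either product.
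6. Test the remaining candidate in B-cell co-culture. If stimulation is weak, use an immunoblot to look for uncleaved fusion protein.

**If staining recovers but activity lags.** The remnant may reduce potency. Before abandoning a construct that expresses both proteins well, find out whether it supports the B-cell expansion you need.

**Confidence in this diagnosis.** The evidence is narrow, resting on mouse 4-1BBL and IL-12 joined by T2A, so step 4 is what establishes whether your pair behaves similarly. The upstream signal peptide may interfere with insertion of the next protein, but the mechanism is unknown. Adding a furin site is not an established fix.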